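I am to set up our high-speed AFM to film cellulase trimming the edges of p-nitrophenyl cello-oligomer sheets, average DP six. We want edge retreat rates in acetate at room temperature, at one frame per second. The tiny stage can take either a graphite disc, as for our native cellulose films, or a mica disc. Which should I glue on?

Habit and the aromatic label both suggest graphite. But that chooses a support purely for its grip, when my measurement depends on particle shape. Binding may reorganise an assembly, or favour a different kind of assembly from the suspension, and then the edge I follow would depend on my choice of disc.

In conventional liquid AFM, graphite gives soft, circular, poorly tracked features with this material, though their height looks right. I doubt that faster scanning will help. I could end up counting unstable outlines as digestion.

I'll take mica, which gives rigid sheets about 4 nm thick. The known preparation uses a 4 mg/mL aqueous suspension at 60 µL per cm², so I'll scale the volume to my disc, air-dry for 16 hours, rinse and rehydrate. Dilute deposition without drying would be a separate, untested method. Since I don't know how the sheets tolerate this instrument, I'll first film at low force without enzyme, choosing an exposed sheet within a multi-sheet aggregate, because isolated sheets on mica largely resist the cellulase Cel7A. Its edges should stay put for a full movie before I add cellulase.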